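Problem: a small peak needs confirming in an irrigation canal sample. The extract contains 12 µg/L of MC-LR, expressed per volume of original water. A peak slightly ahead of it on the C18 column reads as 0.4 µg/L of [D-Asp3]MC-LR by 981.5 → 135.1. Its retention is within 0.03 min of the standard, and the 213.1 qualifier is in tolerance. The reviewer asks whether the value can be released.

Hold the value until one more injection has been made. Coeluting isomers that lack an Adda backbone methyl can meet both criteria, and roughly 0.1 µg/L of them would supply a quarter of this reading. How often they reach such levels is not well established.

Reinject the extract and calibrants with validated transitions from 981.5 to 539.3, 375.2, 553.3, 361.2, 585.3 and 135.1. Take the concentration from 539.3 and confirm it with 375.2, because [D-Asp3]MC-LR gives both and the Adda backbone isomers give neither. Make sure the peak is resolved from the MC-LR position, where [Dha7]MC-LR would add to 539.3.

If concentrations from 539.3, 375.2 and 135.1 all agree, release the result.

If 135.1 reads higher, and the 14 Da shifted ions 553.3, 361.2 and 585.3 rise together under the peak, the original value includes those isomers. Release the 539.3 result instead.

If the selective ions fall below their own quantitation limits, raise the dwell time or concentrate the sample. Failing that, report 0.4 µg/L as summed isomers.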